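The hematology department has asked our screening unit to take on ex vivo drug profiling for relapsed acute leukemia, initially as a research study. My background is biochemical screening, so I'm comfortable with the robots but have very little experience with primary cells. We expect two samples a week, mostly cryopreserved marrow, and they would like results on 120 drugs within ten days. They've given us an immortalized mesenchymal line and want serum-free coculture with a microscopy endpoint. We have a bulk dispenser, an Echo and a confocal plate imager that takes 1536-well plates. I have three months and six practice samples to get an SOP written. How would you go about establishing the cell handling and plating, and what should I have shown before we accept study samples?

I'd establish the assay in 384-well plates, then move to 1536 only if cell yield requires it. Six concentrations of 120 drugs in duplicate take roughly 1,600 wells with controls, or 8 million cells at 5,000 per well, so ask about vial sizes now.

1. Spend month one on cell lines. Bank mycoplasma-tested MSC, confirm that they tolerate five days without serum, and validate dispensing. Arrange consent, ethics and containment for human material.
2. For 384 wells, start with 2,500 washed MSC in 30 microliters of screening medium a day ahead, then add 5,000 to 10,000 leukemia cells in 15 without a medium change. For 1536, start with 900 MSC in 4 microliters plus 5,000 leukemia cells in 2, and titrate down if cells are scarce. Try AIM V for ALL and StemSpan with SCF, FLT3 ligand and IL-3 for AML.
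3. Thaw quickly, dilute dropwise into warm medium with DNase, spin at 300 g, rest for an hour or two, strain and count. Remove dead cells below about 70% viability. Dispense gently, keep the suspension mixed and budget for dead volume.
4. Make that final suspension in MSC-conditioned medium, because blasts added in fresh medium can detach the monolayer into uncountable clumps. Keep spare MSC dishes growing, rinse and switch them to screening medium at 70% confluence three days before thawing, then collect, centrifuge and use it undiluted on the day. Detachment is sporadic, so do this routinely. The benefit may vary with feeder and medium, so compare with fresh medium on practice samples.
5. Dose the next day, keeping DMSO at 0.1%. Echo transfer inverts the destination plate, so test liquid retention or use intermediate plates. Fill edge wells with medium and scatter controls.
6. Read at 72 hours with no-wash nuclear and viability stains, plus a leukemia marker where blast purity is low.
7. Use two practice samples for optimization and four with the SOP locked, covering both AML and ALL if you'll receive both. Ask for multiple vials of each.

Before accepting samples, I'd want intact coculture monolayers at dosing and readout, vehicle CVs below about 20%, Z-prime around 0.4 or better, several hundred live blasts per control well, and repeat thaws giving IC50s within threefold. Show that image counts agree with flow cytometry, that feeder-only plates identify stromal toxicity, and that one complete run reaches a report within ten days.

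Agree on rejection criteria, including strong detachment, and a prioritized short drug panel beforehand, because some marrows will yield too few cells.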